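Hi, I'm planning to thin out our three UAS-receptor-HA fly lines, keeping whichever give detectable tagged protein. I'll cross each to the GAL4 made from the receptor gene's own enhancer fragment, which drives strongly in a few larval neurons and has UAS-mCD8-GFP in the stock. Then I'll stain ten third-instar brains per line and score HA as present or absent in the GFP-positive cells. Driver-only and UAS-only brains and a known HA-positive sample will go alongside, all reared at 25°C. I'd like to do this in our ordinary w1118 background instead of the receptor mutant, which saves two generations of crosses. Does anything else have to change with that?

The main difference between those backgrounds is that w1118 neurons still make their own receptor, so the tagged version will share the cell with an untagged one. They could compete for binding partners or trafficking machinery, changing where the HA ends up or how much accumulates. That would matter for judging localization or rescue. You are only asking whether each line makes detectable protein, though, and the native receptor carries no HA to confuse the stain. With a strong driver, competition is unlikely to erase the signal from an otherwise useful line.

The driver might also behave differently between backgrounds, since it comes from the receptor's own enhancer and could respond to feedback from receptor activity. But all three lines will meet the same driver in the same background, and mCD8-GFP shows you in every brain which cells have active GAL4. For the same reason, it doesn't matter whether the fragment reproduces the gene's full expression pattern. The extra UAS transgene could draw off some GAL4, but that load is equal across the crosses and should be modest with a driver this strong.

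The three lines themselves may well differ, through insertion site for example, and that is the variation you want to see. Your UAS-only brains will reveal leaky expression, the driver-only brains will show antibody background, and the known positive will separate a failed stain from a negative line. Rearing everything at 25°C removes temperature as a source of differences in GAL4 activity. Although each brain offers only a few neurons, GFP tells you exactly where to look, and ten brains are plenty for a present or absent call.

A line that passes will have shown that it makes tagged protein, which is all your decision to keep it requires. Two more generations of crosses would add little to that answer. Go ahead in w1118, with nothing else changed.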